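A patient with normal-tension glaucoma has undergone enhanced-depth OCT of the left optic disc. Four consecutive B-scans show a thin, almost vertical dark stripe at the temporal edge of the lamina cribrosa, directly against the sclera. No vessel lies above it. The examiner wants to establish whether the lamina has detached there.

The stripe borders sclera, whose birefringent collagen alters polarization. Write the returning light as orthogonal complex components E1 and E2. Conventional OCT effectively measures |E1 + E2|², which expands to |E1|² + |E2|² + 2Re(E1E2*), where * denotes conjugation. The last term can cancel the others, darkening intact tissue across consecutive slices. Dropping it removes the polarization dependence.

Therefore, rescan with polarization-diversity detection and balanced reference powers. Locate the stripe in |E1 + E2|², then inspect that slice in |E1|² + |E2|². Filling indicates artifact, while unshadowed persistence supports detachment. Without this comparison, report a suspected defect with birefringence artifact not excluded.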